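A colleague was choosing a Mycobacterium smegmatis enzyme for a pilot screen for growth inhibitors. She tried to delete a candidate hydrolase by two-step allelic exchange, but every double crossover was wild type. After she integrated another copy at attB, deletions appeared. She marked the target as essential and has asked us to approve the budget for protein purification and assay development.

Allelic exchange reports whether a mutant can be isolated, and a healthy mutant can be missed if it rarely arises or fares badly on sucrose. This budget could therefore fund inhibitors of a dispensable enzyme. Before approval, she should transform the deleted strain with an empty attB vector bearing a different marker, alongside an equal amount carrying the gene. She should select only the incoming marker and verify loss of the old marker and gene. Similar swap frequencies would disqualify the target and provide the null. If only the gene-carrying vector swaps in, the spending is justified.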